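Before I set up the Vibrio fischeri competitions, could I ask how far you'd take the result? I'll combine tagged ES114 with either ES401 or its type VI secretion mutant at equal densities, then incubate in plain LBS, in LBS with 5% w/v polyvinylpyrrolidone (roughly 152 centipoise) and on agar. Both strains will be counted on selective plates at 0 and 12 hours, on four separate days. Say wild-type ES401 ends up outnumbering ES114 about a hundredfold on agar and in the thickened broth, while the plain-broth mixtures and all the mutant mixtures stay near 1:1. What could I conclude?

Type VI secretion injects toxins directly into a neighbouring cell, so the attacker needs both an active apparatus and sustained contact. Agar holds cells together, whereas in ordinary broth they tend to drift apart. A thickened broth could help by prolonging contact, switching the system on, or both.

My first thought is whether polyvinylpyrrolidone might simply suit ES401 better, or harm ES114 or its recovery on plates. But that would skew the mutant mixtures too, and those stay near 1:1 in the same medium. The plain-broth result also argues against a general growth advantage for the wild type. A hundredfold shift, repeated over four days, is far beyond ordinary plating error.

So I'd conclude that ES401 outcompetes ES114 through its type VI secretion system, and that the thickened broth allows this just as a surface does, while plain broth gives no detectable advantage. In other words, it doesn't need a solid surface to use the weapon effectively.

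You'll already have the absolute counts, so look at those too. If ES114 falls below its starting number, you can say directly that it was killed, and otherwise I'd describe it as suppressed. Viscosity is the natural explanation for the broth effect, though whether it works through gene expression, cell contact or both would be the next experiment.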